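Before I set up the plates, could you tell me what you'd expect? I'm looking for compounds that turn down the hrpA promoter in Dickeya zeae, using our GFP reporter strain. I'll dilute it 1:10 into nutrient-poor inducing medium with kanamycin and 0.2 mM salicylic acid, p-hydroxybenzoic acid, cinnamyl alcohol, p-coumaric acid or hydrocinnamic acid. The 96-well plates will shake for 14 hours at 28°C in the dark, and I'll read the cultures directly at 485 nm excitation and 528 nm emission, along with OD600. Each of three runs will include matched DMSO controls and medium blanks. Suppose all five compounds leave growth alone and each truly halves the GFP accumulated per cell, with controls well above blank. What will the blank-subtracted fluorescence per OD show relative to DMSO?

Half the GFP per cell at the same density should give half the fluorescence per OD. Since you're reading unwashed cultures, I do wonder whether the compounds could add their own glow and hide some of that drop. They would have to absorb near 485 nm, though, and these small, colourless aromatics absorb in the ultraviolet. Even salicylic acid, which does fluoresce, is excited around 300 nm and emits near 410 nm. At 0.2 mM, none should appreciably add to or screen your signal, and your controls are well above blank. So I'd expect all five to read about 0.5 relative to DMSO, a 50% reduction.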